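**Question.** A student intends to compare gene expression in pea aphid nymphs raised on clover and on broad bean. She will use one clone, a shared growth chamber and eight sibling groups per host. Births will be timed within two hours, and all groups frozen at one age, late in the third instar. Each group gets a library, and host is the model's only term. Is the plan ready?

**Model answer.** The plan synchronizes the start of development but samples days later. Organisms that start together drift apart, particularly in different environments, and a stage label is too coarse to reveal the drift. Whatever changes within that stage can then masquerade as a treatment effect.

If clover nymphs advance more slowly, fewer will have begun building their next cuticle. Genes for that work will seem repressed by clover, although the insects may simply not have reached it.

The plan needs a measure of molt phase. In Daphnia, broods of one age and instar can divide unevenly among sub-stages that affect expression more than predator cue does, and the premolt genes kkv and nvd1 distinguish them. Aphids may behave similarly, but marker timing might not transfer. She should first follow the corresponding genes across an instar, and rear spare groups. Using markers that prove to track the molt, she should then assign each library a sub-stage, compare hosts where both are replicated, and add a continuous phase score to the model. If the hosts share no range of phase, she must stagger collection until they do.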